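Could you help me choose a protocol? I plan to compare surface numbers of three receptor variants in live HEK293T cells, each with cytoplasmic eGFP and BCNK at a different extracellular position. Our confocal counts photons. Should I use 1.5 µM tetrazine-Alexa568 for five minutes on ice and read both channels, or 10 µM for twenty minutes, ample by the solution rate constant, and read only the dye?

Your word "ample" rests on a number obtained in other surroundings. Such numbers build in the conditions that produced them, and predict too much wherever the new setting offers less. Mice tested alone bury plenty of marbles, for instance, but that baseline badly overpredicts burying by nursing mothers with their pups.

Your baseline comes from freely mixing molecules. If membrane receptors react less readily, you will undercount them, and could mistake a poorly reacting position for a poorly expressed variant.

Use the first protocol. On live cells, labeling can surge for a minute or two and then creep, reaching only about 20% at an exposed site. More dye, time or warmth brings diminishing returns, and cells can look abnormal above 1.6 µM. Experience differs between labs, so measure your own yield.

Find each fluorophore's brightness by fluorescence correlation spectroscopy, after giving the dye 30 minutes with a 500-fold excess of BCNK to unquench it. Image 15–40 cells per variant with one membrane mask for both channels. Divide mean counts by dwell time and brightness, then divide the eGFP number by 0.8 for dark molecules. Calculate the dye-to-eGFP ratio separately for each position.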